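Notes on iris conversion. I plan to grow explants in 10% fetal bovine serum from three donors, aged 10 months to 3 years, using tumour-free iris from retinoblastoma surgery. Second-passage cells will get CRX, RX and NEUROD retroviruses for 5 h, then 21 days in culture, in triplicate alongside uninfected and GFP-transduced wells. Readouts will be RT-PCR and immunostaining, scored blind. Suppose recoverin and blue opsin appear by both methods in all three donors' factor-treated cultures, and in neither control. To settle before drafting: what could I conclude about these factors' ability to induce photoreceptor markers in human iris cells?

The donors' diagnosis is the first thing to weigh, because an RB1 defect might make their cells unusually responsive. In non-heritable retinoblastoma, both mutations are generally confined to the tumour, so the iris should be genetically normal. In heritable disease, iris cells would carry one mutant allele but retain a working copy and largely normal cell-cycle control. To overturn your reading, that single-copy loss would have to be present in all three donors and be necessary for the response. That is unlikely, especially as these transcription factors act on photoreceptor gene programmes without any known need for RB loss. Report germline status if the clinical records give it.

A related possibility is that stray tumour cells supply the signal, since retinoblastoma can express recoverin and cone markers. But you are starting with tumour-free tissue and passaging adherent cells twice, and any surviving contaminants would also be in the uninfected and GFP wells. Those are negative by both methods, so contamination is a poor explanation. The same controls exclude serum culture or retroviral infection alone as the cause. Recoverin and blue opsin are also not encoded by your vectors, so their detection reflects expression of the cells' own genes.

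You could therefore conclude that CRX, RX and NEUROD together induce recoverin and blue opsin, at both RNA and protein level, within 21 days in cultured iris-derived cells from three young donors. Describe the cells as expressing photoreceptor markers, give the fraction that stain, and state the tissue source. Showing that each factor is required, that adult iris responds, or that the cells function as photoreceptors would take further experiments, but your marker-induction claim would stand as it is.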